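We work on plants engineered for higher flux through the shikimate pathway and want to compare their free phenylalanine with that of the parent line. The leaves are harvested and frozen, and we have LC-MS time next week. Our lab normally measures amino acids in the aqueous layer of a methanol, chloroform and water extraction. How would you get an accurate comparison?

Most people would add labelled phenylalanine to the usual extraction, but that only corrects losses. High-flux plants can accumulate arogenate, which becomes phenylalanine in unbuffered extracts and may inflate your reading up to about sixfold while barely affecting the parent. Use cold 1% 2-amino-2-methyl-1-propanol at pH 10 in place of water, then take up the dried upper layer in 80% methanol containing 1 mM NaOH. Separate by zwitterionic HILIC and count only the peak at phenylalanine's retention time, since arogenate produces identical ions in the spectrometer. The bias varies, so compare both extractions on your material.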